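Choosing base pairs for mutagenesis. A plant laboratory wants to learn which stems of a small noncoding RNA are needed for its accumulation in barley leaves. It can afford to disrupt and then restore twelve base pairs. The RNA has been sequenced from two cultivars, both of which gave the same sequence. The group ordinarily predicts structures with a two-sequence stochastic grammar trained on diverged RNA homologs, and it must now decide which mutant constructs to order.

Most people would fold the two cultivar sequences together and pick pairs from the result, assuming that it cannot be worse than folding one. It can. Such a grammar appears to learn that conservation signals pairing, and identical inputs present that signal in loops as well as stems. Sensitivity, the share of real pairs recovered, stays about level. Positive predictive value, the share of predicted pairs that are real, may drop by something approaching ten percentage points. The latter governs this experiment, because constructs aimed at nonexistent pairs are wasted.

Before ordering, find a homolog of roughly 55–80% identity, fold the barley RNA with it, and select pairs from that prediction. If none exists, select from the single-sequence grammar's fold. Keep the cultivar comparison only as a control, and distrust stems found there alone.

Support for this effect is limited to one grammar and short RNAs. To check another program, train its pairwise and single-sequence versions on the same structures and fold known RNAs alone and against themselves. More predicted pairs without more correct ones indicates overcalling.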